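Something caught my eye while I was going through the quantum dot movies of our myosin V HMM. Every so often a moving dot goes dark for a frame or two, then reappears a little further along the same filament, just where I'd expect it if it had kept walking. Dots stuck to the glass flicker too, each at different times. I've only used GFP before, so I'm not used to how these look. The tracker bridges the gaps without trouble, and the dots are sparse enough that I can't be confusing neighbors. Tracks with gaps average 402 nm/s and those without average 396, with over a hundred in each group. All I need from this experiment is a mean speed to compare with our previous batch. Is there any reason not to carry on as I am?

There's no reason to change anything. You are seeing blinking, which is normal for quantum dots: each switches randomly between bright and dark states while the motor keeps walking. The independent flickering of the dots stuck to the glass is just what you'd expect.

Your two groups differ by only 1.5%, so bridging the gaps is having no meaningful effect on speed. Pool the tracks and compare the mean with your previous batch at the same temperature and ATP concentration.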